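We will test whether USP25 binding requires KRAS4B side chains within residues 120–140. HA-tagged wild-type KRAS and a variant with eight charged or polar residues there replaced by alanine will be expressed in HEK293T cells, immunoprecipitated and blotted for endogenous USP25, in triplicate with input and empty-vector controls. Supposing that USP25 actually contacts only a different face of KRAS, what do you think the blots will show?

The alanines could do more than remove contacts: if they unfolded KRAS, binding at a distant face would also be lost. However, residues 120–140 comprise mainly a surface loop and helix α4, whose charged and polar side chains mostly face solvent. Alanine is favourable in helices, the hydrophobic core is retained, and the nucleotide-binding motifs at 116–119 and 145–147 lie outside the stretch. Losing a contact such as the Arg123 salt bridge may cost some stability, but probably too little to unfold a nucleotide-bound GTPase at 37°C. Serious damage would probably also show as reduced input.

The handling could matter if it treated the two proteins differently. EDTA in lysis buffer removes magnesium and loosens nucleotide binding, which could exaggerate a small stability difference, but a cold preparation containing magnesium makes that minor. Mild detergent acts on the same lipid anchor in both, and an N-terminal HA tag preserves that anchor and gives identical capture and detection. Antibody light chain runs near HA-KRAS and could obscure the bait band, but the empty-vector lane reveals this, along with any USP25 sticking to beads.

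The blots should therefore show USP25 co-precipitating with both wild-type and variant KRAS in similar amounts relative to recovered HA-KRAS. Inputs should contain comparable USP25, and the empty-vector precipitate should have little or none. The variant may migrate slightly differently because its charge has changed. Retained binding would indicate that these eight side chains are not required for the association.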